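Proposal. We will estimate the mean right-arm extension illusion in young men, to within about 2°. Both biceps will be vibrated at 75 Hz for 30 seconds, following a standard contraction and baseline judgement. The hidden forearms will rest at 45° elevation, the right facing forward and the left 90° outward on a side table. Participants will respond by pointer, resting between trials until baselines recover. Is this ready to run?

Review. I paused over the stimulation of two limbs when only one is judged. The unjudged side can enter such a report, probably because the brain compares signals from limbs that are lined up. With parallel forearms, vibrating the other biceps trims the illusion by about 2–3°, pointer or no pointer, and that would exceed your margin.

That influence depends on alignment, however, and your left forearm points out to the side. In this posture the reduction is only around 0.5°, comfortably inside what you can accept. No additional control is needed, so please run it as written.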